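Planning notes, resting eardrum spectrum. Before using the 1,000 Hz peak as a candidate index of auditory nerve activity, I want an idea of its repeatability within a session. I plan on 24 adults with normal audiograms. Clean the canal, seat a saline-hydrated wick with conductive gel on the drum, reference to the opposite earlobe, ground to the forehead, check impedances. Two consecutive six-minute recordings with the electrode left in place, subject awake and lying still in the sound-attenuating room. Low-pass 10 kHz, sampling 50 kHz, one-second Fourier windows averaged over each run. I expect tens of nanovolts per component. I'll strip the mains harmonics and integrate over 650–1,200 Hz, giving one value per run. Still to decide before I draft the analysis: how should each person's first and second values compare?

Each run averages about 360 windows, and the band contains about 550 frequency bins. Random error in integrated power should therefore be very small, roughly below one percent for a steady signal. Real differences between runs will come mainly from slight changes in contact or background noise. The large sources of variation, namely anatomy, wick position and impedance, differ between people but are shared by each person's two runs. Spontaneous nerve firing should also be steady over twelve minutes in quiet.

Could jaw muscle activity disturb this? Its power lies mostly below a few hundred hertz and falls away at higher frequencies, so it would add a sloping tail rather than a distinct hump near 1,000 Hz. Sustained clenching could raise the band total, but it would be obvious at lower frequencies. In people lying still, the residual tail should be small and similar in both runs, with occasional swallows diluted over six minutes. It is unlikely to spoil the agreement.

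For the analysis, I'll plot second against first values, calculate an absolute-agreement intraclass correlation, and give Bland–Altman bias and limits of agreement.

Each person's two values should be closely similar, lying near the identity line with no appreciable systematic shift. Differences within people should be much smaller than those between people, giving a high correlation, at a rough estimate 0.9 or above.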